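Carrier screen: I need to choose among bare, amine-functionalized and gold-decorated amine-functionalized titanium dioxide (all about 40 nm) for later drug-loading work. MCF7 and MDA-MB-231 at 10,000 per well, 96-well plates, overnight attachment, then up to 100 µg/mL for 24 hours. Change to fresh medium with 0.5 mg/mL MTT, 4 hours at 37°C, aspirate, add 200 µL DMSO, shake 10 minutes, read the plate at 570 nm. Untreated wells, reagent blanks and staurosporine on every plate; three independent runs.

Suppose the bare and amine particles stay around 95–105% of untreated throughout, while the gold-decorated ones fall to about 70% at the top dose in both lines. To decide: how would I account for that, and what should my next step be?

The signal begins with cellular reduction of MTT and ends as formazan dissolved in DMSO. Suspended particles leave with the medium, but settled and internalised ones remain through the reading, and reagent blanks miss them.

Retained titania could scatter light or reduce some MTT, plausibly adding a tenth of an absorbance unit, as a rough estimate. To conceal substantial toxicity, however, that addition would have to cancel cell loss at every dose, for two materials and in two lines. The flat responses make this unlikely. Gold also absorbs near 570 nm, so it could understate the decline but cannot create it.

Alternatively, gold-decorated particles could adsorb or photodegrade formazan. Losing 30% is unlikely with a few micrograms of retained solid, excess DMSO and a brief extraction away from strong light.

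The likeliest reading is therefore a real, modest loss of cell number or metabolic activity caused by the gold-decorated preparation. The amine particles are the sensible choice for loading, provided their surface suits the drug, with bare particles as the fallback. The next step is to confirm the top dose by live/dead counting and by reading centrifuged DMSO extracts. If gold is still wanted, testing its particle-free supernatant would distinguish leftover synthesis reagents from particle toxicity.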